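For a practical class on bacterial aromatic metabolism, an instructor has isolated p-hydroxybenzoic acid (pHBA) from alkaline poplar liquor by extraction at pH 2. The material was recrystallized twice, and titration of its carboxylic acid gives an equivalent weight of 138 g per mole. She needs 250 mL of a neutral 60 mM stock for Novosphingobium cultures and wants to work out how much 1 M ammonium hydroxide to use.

Add one mole of base per mole of pHBA, because essentially only its carboxyl group ionizes at neutrality. The stock requires 0.250 L × 60 mmol/L = 15 mmol, which means 2.07 g of crystals and about 15 mL of ammonium hydroxide. Adjust to pH 7 and make up to volume.

Crude biomass oils can demand several times more base because they contain other acids, leaving inhibitory amounts of ammonium. These crystals have the equivalent weight of pHBA itself, so that additional demand is absent and ordinary neutralization is correct.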